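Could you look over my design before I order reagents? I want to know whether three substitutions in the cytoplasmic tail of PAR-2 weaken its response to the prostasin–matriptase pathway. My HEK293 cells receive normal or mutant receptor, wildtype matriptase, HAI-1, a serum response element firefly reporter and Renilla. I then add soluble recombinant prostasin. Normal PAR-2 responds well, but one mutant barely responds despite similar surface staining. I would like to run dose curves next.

These signals arise when prostasin and matriptase together bring about PAR-2 cleavage, and the activated receptor drives luciferase expression. The way prostasin is supplied becomes a concern when matriptase cannot undergo activation cleavage. Such a zymogen can look dead with soluble prostasin yet signal with the coexpressed, anchored form. Your matriptase is wildtype throughout, and your substitutions are in the receptor, so soluble prostasin is suitable. It also gives you the dose control you need.

Go ahead with the curves. Keep the matriptase and HAI-1 plasmid amounts fixed, serum-starve the cells, and treat every receptor variant with the same dilution series for the same time. Put vehicle wells, wells without receptor plasmid and normal PAR-2 on each plate. Divide firefly by Renilla, then express each value relative to that variant's vehicle wells.

Repeat with independent transfections, and compare maximal responses and half-maximal concentrations wherever the curves plateau. If the weak mutant stays weak at matched surface levels, you can reasonably conclude that its substitution impairs the receptor's response to this pathway.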